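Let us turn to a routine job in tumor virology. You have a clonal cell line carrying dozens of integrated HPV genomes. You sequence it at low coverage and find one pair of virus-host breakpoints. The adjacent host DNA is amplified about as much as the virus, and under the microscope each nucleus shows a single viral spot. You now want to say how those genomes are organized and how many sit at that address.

You cannot yet place them all there. A virus-only tandem array could also be present. Its two host junctions are easily missed, its spot can merge with another, and depth estimates are too rough to exclude it. So apportion the copies first. Cut once within the virus, blot with a viral probe, and multiply total copies by the junction bands' share of the signal. That estimates the copies alternating with host DNA. Unit-length bands indicate tandem repeats or episomes. Then check by two-color fiber-FISH, scoring every viral fiber, including those lacking flanking signal.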